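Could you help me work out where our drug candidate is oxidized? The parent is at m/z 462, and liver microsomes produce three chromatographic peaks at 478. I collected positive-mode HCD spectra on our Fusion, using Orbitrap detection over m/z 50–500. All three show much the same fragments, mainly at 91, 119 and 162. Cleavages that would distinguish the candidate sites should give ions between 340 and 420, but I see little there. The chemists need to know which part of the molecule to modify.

Your scan begins at 50, and every distinguishing ion is around seven or eight times that value. On a Fusion, detection can fall away above about five times the first mass, here 250, even though the same setting works on a Q Exactive. The missing peaks therefore cannot yet rule any site in or out.

Divide your heaviest needed fragment by five: 420 gives 84, so try 85, which is also a sensible start for general metabolite work.

Experience elsewhere is mixed and the ratio is only a guide, so check with your parent standard. Record it from 50, 70, 85 and 100 without changing collision energy or ion filling. Rising absolute intensities for heavy fragments and intact precursor implicate the scan range. Keep the lowest start that preserves them, and only then adjust energy, because this loss can mimic overfragmentation.

Rerun the incubations and locate each oxidation by which fragments shift by 16 relative to the parent's. Collect any necessary ions below 85 in a separate scan.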